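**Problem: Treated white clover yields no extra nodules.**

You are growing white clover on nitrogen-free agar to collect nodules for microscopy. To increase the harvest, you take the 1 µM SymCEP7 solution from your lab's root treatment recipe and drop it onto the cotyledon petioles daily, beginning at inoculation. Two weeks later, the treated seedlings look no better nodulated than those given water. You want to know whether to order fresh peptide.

A root-strength solution went onto the shoot, bypassing the root barrier that keeps most peptide out. Suspect overdose first. On Medicago petioles, 10 pM to 10 nM adds nodules, 100 nM does nothing detectable, and 1 µM suppresses and delays them. Fresh peptide at the same strength would not correct that.

Dilute a hundredfold to 10 nM, which also promotes nodulation through clover shoots, and keep starting by inoculation. Clover's inhibitory threshold is unknown, so compare tenfold steps from 1 pM to 1 µM individually with water before blaming the stock.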